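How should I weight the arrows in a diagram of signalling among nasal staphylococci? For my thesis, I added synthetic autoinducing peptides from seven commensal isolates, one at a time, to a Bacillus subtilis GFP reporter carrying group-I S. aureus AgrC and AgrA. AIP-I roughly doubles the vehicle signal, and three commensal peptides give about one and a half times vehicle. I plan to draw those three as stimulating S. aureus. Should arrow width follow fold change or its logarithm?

Neither scale is justified yet, because those three arrows could have the wrong sign. Some natural peptides that block agr in S. aureus turn it on when the receptor sits in B. subtilis. The known inhibitor AIP-III can reach roughly two thirds of the cognate response there. Your peptides score about (1.5 − 1)/(2 − 1) = 0.5, which an inhibitor could readily produce.

The widths would not transfer either. A twofold ceiling can reflect basal AgrA activity in your reporter and says little about the range in S. aureus.

Repeat all seven peptides both alone and mixed with an activating dose of AIP-I, and include AIP-II and AIP-III for reference. Compare blank-corrected fluorescence per OD600. Any peptide that exceeds vehicle alone but pulls down the AIP-I signal is a partial agonist in your reporter and may deserve an inhibitory arrow.

Then titrate each peptide you intend to draw in a group-I S. aureus reporter. Take the sign from that assay and the width from log potency. Mark any unconfirmed connection as provisional.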